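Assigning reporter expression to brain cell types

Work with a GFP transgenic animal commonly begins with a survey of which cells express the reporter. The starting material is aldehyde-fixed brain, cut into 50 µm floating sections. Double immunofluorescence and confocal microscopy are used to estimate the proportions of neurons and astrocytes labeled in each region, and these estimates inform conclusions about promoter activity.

Heat washed sections before blocking, using 0.1 M Tris (pH 8.0) with 50 mM glycine at 80°C for 15 minutes, and compare them with unheated neighbors from the same animal. Both series should contain tissue lacking the transgene. Without this comparison, widespread expression may be mistaken for neuronal preference, because conventional staining can be strong in neurons and feeble in astrocytes that also make GFP. The likely cause is epitope masking during fixation. Good antibody penetration does not exclude it, and detergent should not be presumed to reverse it.

Once the heated series has cooled, rinse it in 0.1 M phosphate buffer. Both series are then blocked at 4°C for 12 hours in phosphate buffer containing 0.4% Triton X-100 and 10% horse serum. Primary antibodies follow in the same mixture, at the same temperature and for the same time. Combine rabbit anti-GFP with anti-NeuN or anti-GFAP raised in a different host, beginning at 1:1,000. Cortex also requires S100β or SOX9, as many of its astrocytes escape GFAP labeling. After washing, incubate overnight at 4°C with fluorescent secondaries at 1:1,000, then wash and mount.

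Acquire all images under one configuration that is sensitive to weak astrocytic signal. Since heat may alter background, derive each cutoff from nontransgenic tissue processed the same way. For every region and cell type, calculate:

Labeled fraction = cells positive for GFP and marker ÷ all marker-positive cells

A higher fraction in the heated series justifies retrieval throughout, as long as negative tissue remains unlabeled and morphology and marker staining are preserved. Equal fractions mean that it can be omitted, as may happen with mild fixation or abundant astrocytic GFP.

These conditions rest on limited, qualitative evidence and are not known to be optimal, so verify them with the fixative and antibody in use. Reserve unheated material for native fluorescence and heat-sensitive antigens.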